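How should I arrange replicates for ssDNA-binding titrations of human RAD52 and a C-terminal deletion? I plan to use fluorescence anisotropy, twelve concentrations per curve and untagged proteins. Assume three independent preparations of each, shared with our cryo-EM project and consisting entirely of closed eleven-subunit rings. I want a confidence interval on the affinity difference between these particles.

Best answer: Interference from a tag would be the common concern, but your proteins have none.

Comparing oligomers does raise another issue: if samples hold different proportions of two architectures, replication just measures that imbalance more precisely. With RAD52, C-terminal deletions can replace open rings with weaker-binding closed ones, making the missing residues seem to bind DNA. Reports vary between labs, which is why uncharacterized stocks should be checked by cation exchange and microscopy.

Yours are all the same form, so the comparison is already matched. Pair one wild-type and one mutant preparation on each of three days, run duplicate curves with trace probe, and average the duplicate log Kd values. Calculate the interval from the three paired differences, and report it as the deletion's effect on binding by closed rings.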